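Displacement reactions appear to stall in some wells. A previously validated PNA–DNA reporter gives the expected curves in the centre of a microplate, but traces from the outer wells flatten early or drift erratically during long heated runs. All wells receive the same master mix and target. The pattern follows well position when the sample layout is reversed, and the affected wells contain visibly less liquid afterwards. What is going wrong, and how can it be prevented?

The outer wells are evaporating. The lost liquid and a pattern that follows position make this a classic plate edge effect, and there is no reason to redesign the reporter. As a well dries, the salt and reactants concentrate and the meniscus moves relative to the optics, so the trace can flatten or wander whatever the reaction is doing.

The main fix is a better seal. Use optical adhesive film rated for your temperature, applied to a dry plate with a roller or paddle, and press firmly around the perimeter. A loose lid is not enough, and heat sealing is better still if available. Leave the outer row and column on every side free of samples, or two for overnight runs, and fill them with water or buffer. Use generous volumes, around 150 to 200 µL in a standard 96-well plate or 50 to 80 µL in a standard 384-well plate, and spin briefly to remove bubbles.

Sealing can introduce condensation, which also makes traces erratic. Set the top heater 1 to 2°C above the bottom if your reader allows it, or read from below through a clear-bottomed plate. Prewarm the plate and reader before adding target, because edge wells also heat faster, and keep shaking to a brief initial mix.

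Before the next real experiment, run fully triggered reporter in both edge and centre wells for the usual duration, weighing the sealed plate before and after. You want flat, matching traces and no more than a few percent of the liquid lost. Inspect the corners too, since total weight can hide a local leak. If volumes hold but the edges still differ, suspect a temperature gradient and stay with the inner wells.

If drying persists, try a mineral oil overlay after checking that it leaves the reporter signal unchanged, or use a qPCR instrument with a heated lid. Repeat the affected wells rather than correcting them, because their reaction conditions changed during the run.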